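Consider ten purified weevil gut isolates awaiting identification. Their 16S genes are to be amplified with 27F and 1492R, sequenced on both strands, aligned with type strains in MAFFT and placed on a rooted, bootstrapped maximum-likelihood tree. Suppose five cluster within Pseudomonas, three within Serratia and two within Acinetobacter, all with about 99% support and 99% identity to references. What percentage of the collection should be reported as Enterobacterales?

The 16S rRNA gene contains conserved stretches, where broad-range primers bind, separated by variable regions that distinguish bacterial lineages. Primers 27F and 1492R amplify almost the whole gene, roughly 1,500 bases, and sequencing both strands helps resolve doubtful base calls. Aligning these sequences with type strains ties each isolate to established names, while bootstrap support measures how consistently the alignment recovers each grouping.

The gene has limited resolution among close relatives, so 99% identity often cannot establish a species. Could that affect the count here? It would do so only if the plausible identities of an isolate fell in different orders. These three genera are well separated by 16S, and each isolate sits within its genus with strong support. Mistaking one Serratia species for another would leave the total unchanged.

What remains is to assign the genera. All three belong to the class Gammaproteobacteria, but only Serratia belongs to the order Enterobacterales. Pseudomonas belongs to Pseudomonadales. Acinetobacter is in the family Moraxellaceae, traditionally placed in Pseudomonadales and sometimes given its own order, and it lies outside Enterobacterales under either scheme.

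The collection should therefore be reported as **30% Enterobacterales (3 of 10 isolates, all Serratia)**, with Pseudomonas making up 50% and Acinetobacter the remaining 20%.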